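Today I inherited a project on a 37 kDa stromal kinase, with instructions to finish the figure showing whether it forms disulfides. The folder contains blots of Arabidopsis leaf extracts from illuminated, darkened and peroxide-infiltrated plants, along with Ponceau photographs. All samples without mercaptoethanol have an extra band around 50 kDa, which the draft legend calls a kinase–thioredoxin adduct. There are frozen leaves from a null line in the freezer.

Before I keep that legend, I need to ask what else runs at 50 kDa. In leaves, that is overwhelmingly the Rubisco large subunit, and it can attract more nonspecific signal without reductant. Losing the band with mercaptoethanol therefore fits background as well as an adduct. I know the effect has little documentation, so I should test our own antibody.

I will start by laying the blots over the Ponceau photographs. If the band shares Rubisco's position and shape, I will treat it as background for now. I will also see whether the monomer weakens when it appears.

The deciding experiment is the null line, extracted alongside wild type and run without reductant. If the band is still there, it is not our kinase.

That would not rule out disulfides. I should look separately for a slightly faster monomer that darkness or peroxide favors and reduction removes.

Meanwhile, my legend will read: "The band near 50 kDa in unreduced samples may be nonspecific detection of the Rubisco large subunit and was not assigned to the kinase."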